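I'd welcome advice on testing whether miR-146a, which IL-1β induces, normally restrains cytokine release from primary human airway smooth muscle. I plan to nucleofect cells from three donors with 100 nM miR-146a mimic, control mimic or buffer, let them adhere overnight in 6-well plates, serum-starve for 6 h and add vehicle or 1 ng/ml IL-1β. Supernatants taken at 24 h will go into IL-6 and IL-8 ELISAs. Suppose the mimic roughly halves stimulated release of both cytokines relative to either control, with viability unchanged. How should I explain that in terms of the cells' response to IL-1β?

Let's follow a cell. We pulse it, the mimic floods in, and it spends the night and the starvation period loading that RNA into Argonaute. By the time IL-1β arrives, its targets have faced repression for most of a day. An ordinary cell starts with little miR-146a and builds it up over hours, while IL-6 and IL-8 are already being secreted.

Could delivery stress explain the halving? Our two controls and unchanged viability argue against that. Dose and timing are more serious. At 100 nM, we could easily exceed induced levels by roughly one or two orders of magnitude. Even if only part is loaded, that can repress weak targets which the natural amount barely touches. Our control mimic has a different seed, so it cannot reveal this.

We can therefore say that preloaded, probably supraphysiological miR-146a suppresses IL-1β-stimulated release. This is best read as an overexpression effect, and it does not establish natural negative feedback or action through IRAK1 and TRAF6. To test normal restraint, we should inhibit endogenous miR-146a alongside a matched control inhibitor, confirm inhibition with a reporter, and see whether cytokine release rises. We should also measure miR-146a by qPCR and titrate the mimic down to IL-1β-induced levels.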